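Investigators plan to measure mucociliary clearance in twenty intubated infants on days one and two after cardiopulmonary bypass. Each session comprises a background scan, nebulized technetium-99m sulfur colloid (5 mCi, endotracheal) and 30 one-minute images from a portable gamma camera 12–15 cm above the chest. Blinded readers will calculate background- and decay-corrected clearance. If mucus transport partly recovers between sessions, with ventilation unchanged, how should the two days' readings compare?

The first difference I see is that day two starts with tracer left from day one. Technetium-99m has a six-hour half-life, so after about 24 hours only 6% remains, even with no clearance. With similar delivered doses, that would dilute the measured clearance by only about a twentieth of its value, and the fresh background scan removes nearly all of that error.

Next I wonder about camera height and chest wall oedema, which may change between days. Both can affect recorded counts, but clearance is a fraction of each session's own starting activity. Any factor that stays steady for those 30 minutes cancels, provided the infant and camera remain still.

Deposition doesn't cancel that way, because centrally deposited particles clear sooner than peripheral ones. If secretions or airway narrowing eased, day two's aerosol might travel deeper and mask some recovery. With the same nebulizer, tube and ventilation, though, I have little reason to expect a shift large enough to reverse the comparison. The first images allow a check of central versus peripheral distribution, and the lung region should exclude the tube, with no suctioning during acquisition.

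I therefore expect day two to show greater corrected clearance, meaning a steeper retention curve and less tracer remaining in the lungs at 30 minutes. The increase may be modest, and some infants may show little movement on either day, but the paired difference should reflect the partial recovery of mucus transport.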